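Dear colleague,

Comparing variation within a population with its fixed genetic differences is supposed to reveal how much evolution was adaptive. People commonly leave out very frequent variants, to be safe. Without recombination, however, these can be the trace of harmful mutations carried along by favourable ones, and omitting them inflates the estimate.

Something similar happens under the microscope. A retina prepared for flat mounting loses some of its outer border, where cells are fewest. The rest looks more crowded than the intact tissue was, which can conceal real cell loss. In each case, the cut falls at one end of a gradient.

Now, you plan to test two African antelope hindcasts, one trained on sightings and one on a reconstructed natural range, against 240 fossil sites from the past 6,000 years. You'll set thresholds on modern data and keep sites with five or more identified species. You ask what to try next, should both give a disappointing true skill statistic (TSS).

Your rule also trims one end of a distribution, and anything concentrated at that end goes too. Species-poor sites are your frequent variants, or your retinal border, and they may hold many of the absences that the models correctly predict. TSS falls if specificity loses more than sensitivity gains, so some of your disappointment could be of the rule's making.

I would not jump to ten species in the hope of better scores. Rich sites, even those lacking the antelope, can lie disproportionately in predicted habitat, so filtering may cost you specificity, TSS and AUC while flattering sensitivity and precision. Treat that direction as provisional, since it rests on one species.

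Poor sites do give doubtful absences, so use a range of cutoffs. Put every site back, then step the minimum up towards ten while enough presences and absences remain. Record counts and prevalence, and see whether the same training dataset wins at every step.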